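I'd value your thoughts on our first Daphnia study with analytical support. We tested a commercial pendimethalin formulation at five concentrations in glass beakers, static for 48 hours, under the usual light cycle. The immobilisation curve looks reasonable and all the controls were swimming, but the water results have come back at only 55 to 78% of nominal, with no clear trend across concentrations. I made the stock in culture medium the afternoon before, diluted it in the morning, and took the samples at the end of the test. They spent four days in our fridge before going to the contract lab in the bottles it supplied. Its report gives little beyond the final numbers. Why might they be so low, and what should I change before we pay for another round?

Sorption is my first suspect, since pendimethalin sticks to glass and especially plastic, including sample bottles. Settling in the overnight stock comes next, as solubility is only about 0.3 mg/L, followed by light and volatilisation. The product could also be below label strength, though that alone would lower every concentration by the same proportion. End samples alone can't distinguish test losses from storage losses.

Ask the lab about spike recoveries, filtration and whether it solvent-rinsed the bottles. Then pilot one concentration from fresh, stirred stock, sampling at zero and 48 hours into amber glass for prompt whole-bottle extraction. Store another time-zero sample the old way.

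A low start implicates preparation, analysis or product strength, so in that case have the formulation assayed and dose from its measured content. A low stored sample implicates handling. A decline calls for covered, preconditioned beakers, darkness and renewal at 24 hours. If the losses are real, base your EC50 on geometric mean measured concentrations.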